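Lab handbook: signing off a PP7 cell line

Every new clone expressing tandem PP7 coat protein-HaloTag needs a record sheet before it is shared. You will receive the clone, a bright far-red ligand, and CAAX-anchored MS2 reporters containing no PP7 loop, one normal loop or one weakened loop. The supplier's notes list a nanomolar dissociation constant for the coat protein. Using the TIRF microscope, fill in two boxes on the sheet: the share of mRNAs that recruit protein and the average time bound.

1. Prepare a separate dish for each box. Expect repeated stays of a few seconds despite the listed constant, and remeasure in every clone.

2. For the first box, add 100 nM ligand and record for 5 min at 2 s spacing (protein 500 ms, RNA 300 ms). Long exposures blur away free protein.

3. Count mRNAs showing any colocalisation of 8 s or more, in cells with at least 16 mRNAs. Insisting on constant signal would fail good clones. About half should pass with one loop, and hardly any with none.

4. For the second box, add 1 nM ligand and take 100 ms exposures no further apart than a tenth of the dwell, starting at 0.3 s. Slow imaging spares the dye but skips most stays.

5. Fit on-times, correcting for undetectably short and truncated events. Minimise gap closing, which fuses successive molecules, and drop the 8 s rule, which removes most events.

6. Repeat at several laser powers and with the weakened loop. Bleaching would make dwell fall with power. If only the weak loop shortens it, and RNA spots persist, record disappearances as unbinding.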